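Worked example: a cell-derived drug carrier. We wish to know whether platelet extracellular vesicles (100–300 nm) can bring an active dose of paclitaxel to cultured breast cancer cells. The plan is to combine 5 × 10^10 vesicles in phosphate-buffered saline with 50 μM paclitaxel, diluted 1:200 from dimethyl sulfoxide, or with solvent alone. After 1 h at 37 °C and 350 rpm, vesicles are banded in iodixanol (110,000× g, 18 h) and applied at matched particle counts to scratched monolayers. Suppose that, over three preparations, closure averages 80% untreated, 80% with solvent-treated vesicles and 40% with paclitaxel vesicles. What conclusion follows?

Solvent-treated vesicles leave closure at 80%, so neither the vesicles nor their exposure to 0.5% dimethyl sulfoxide explains the fall to 40%. At matched particle counts, the difference is due to paclitaxel.

Could the drug have arrived independently of the vesicles? At 50 μM it exceeds its aqueous solubility, so some may precipitate during loading, and simple pelleting would collect crystals and vesicles together. Here, however, they are separated by density. Solid paclitaxel, at roughly 1.2–1.4 g/mL, is denser than vesicles, which band near 1.1 g/mL. Dissolved drug does not form a band and diffuses only several millimetres in 18 hours, so it stays mostly near the loading zone. A cleanly collected vesicle band should therefore contain chiefly drug that travelled with the membranes, as expected for such a lipophilic compound.

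Paclitaxel inhibits both migration and division, and either effect counts as activity for our question. We conclude that the platelet vesicles carry an active dose of paclitaxel to these cells, enough to halve scratch closure.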